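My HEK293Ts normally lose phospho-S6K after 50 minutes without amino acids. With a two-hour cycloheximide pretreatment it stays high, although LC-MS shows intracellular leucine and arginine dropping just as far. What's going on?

My best bet is that two hours without translation has depleted a short-lived mTORC1 inhibitor. Cycloheximide is usually said to act by sparing amino acids, but your LC-MS argues against that for bulk leucine and arginine. I'd consider these causes, in order.

1. An inhibitor has decayed. I'd check NPRL2 first. It is part of GATOR1, which switches off the Rags during starvation, so losing it could keep mTORC1 on despite low leucine and arginine. Overexpressed NPRL2 decays well within two hours, though the endogenous protein may be more stable. It is hard to detect, so validate your antibody on depleted cells or tag the endogenous gene. REDD1 is the other candidate, since it turns over within minutes and its loss raises mTORC1 activity after cycloheximide. It acts through TSC, so it may not explain complete resistance to starvation. Blot for both and test whether knockdown mimics the drug, because disappearance alone proves little.
2. Another pool is being spared. Methionine (through SAM) and glutamine also signal to mTORC1, and whole-cell measurements can hide lysosomal amino acids. Check the rest of your LC-MS data first. Leucine and arginine could also have fallen later, so add an early sample.
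3. The signal starts higher or clears more slowly. Pretreatment can raise fed phospho-S6K enough that a normal fractional drop still looks strong. Compare each starved sample with its own fed control on an unsaturated blot.

The quickest way to separate these is to starve for 0, 15, 30, 50 and 90 minutes with vehicle, the two-hour pretreatment, or cycloheximide added only at withdrawal. Blot phospho-T389, total S6K, NPRL2 and REDD1. Translation stops within minutes, so a need for pretreatment favours protein decay. Immediate protection favours sparing, unless NPRL2 or REDD1 vanishes just as quickly.

Also give one pretreated, starved well 250 nM Torin1 for the last 15 minutes. If the band collapses, mTORC1 is still driving it, whereas persistence points to slow dephosphorylation.

Then stain for mTOR and LAMP2. mTOR remaining on lysosomes during starvation suggests the Rags are still active, which fits NPRL2 loss or, if NPRL2 holds steady, makes lysosomal amino acid measurements worthwhile. Normal dispersal would send me towards TSC and Rheb, starting with a phospho-Akt blot, since cycloheximide can activate Akt too.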